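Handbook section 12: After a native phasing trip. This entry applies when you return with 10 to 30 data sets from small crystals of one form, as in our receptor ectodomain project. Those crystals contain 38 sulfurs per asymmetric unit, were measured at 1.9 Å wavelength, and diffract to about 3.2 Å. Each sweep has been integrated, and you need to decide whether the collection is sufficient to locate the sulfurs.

A quick AIMLESS merge may wrongly declare good crystals useless, because residual scaling errors can swamp 1% Bijvoet differences.

1. Index everything consistently and keep Friedel mates separate, since their differences locate the sulfurs.
2. Run phenix.scale_and_merge on all unmerged sweeps before rejecting any, because local scaling and anomalous weighting help preserve those differences.
3. Compare both merges in SHELXC, because this advice is not widely tested.
4. Only if signal remains weak, collect toward multiplicity in the hundreds and I/σ well above 100, since respectable totals below that can fail.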